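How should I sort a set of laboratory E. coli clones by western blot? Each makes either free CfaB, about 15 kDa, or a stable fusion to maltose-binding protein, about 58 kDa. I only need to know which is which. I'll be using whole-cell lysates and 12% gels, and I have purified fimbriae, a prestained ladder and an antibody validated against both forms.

Best answer: You might worry that the fusion hides the epitope, but your antibody is known to detect both products.

You will be sizing bands in crude samples against clean references, and material loaded along with a protein can displace its band. Lysate can indeed slow CfaB, putting it somewhat above the identical purified subunit. Anyone relying on exact alignment needs to mix the standard into negative lysate.

To mislead you, though, the displacement would have to rival the distance between your alternatives. They are more than 40 kDa apart, and CfaB in lysate still runs near its expected mass. The shift may well occur without changing a single assignment.

Run the lysates in the ordinary way, with the ladder and a lane of purified fimbriae. Score clones with a main band near 15 kDa as free CfaB, and those near 58 kDa as the fusion.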